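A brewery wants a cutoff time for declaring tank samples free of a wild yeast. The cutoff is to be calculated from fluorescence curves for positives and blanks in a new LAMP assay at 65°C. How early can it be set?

A cutoff taken from default primers alone may be needlessly late. It must follow the slowest required positive and precede the earliest blank signal. Both times depend on F1c and B1c, which form the product's self-priming stems, so stem length must be chosen first. Shorter stems often hasten positives or suppress background, as established for one gene with ample plasmid and guanidine. For tank samples, therefore, compare the original pair with both stems cut from their 5′ ends to 18, 16, 14 and 12 nt. Derive the cutoff from the fastest clean pair that retains the required sensitivity.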